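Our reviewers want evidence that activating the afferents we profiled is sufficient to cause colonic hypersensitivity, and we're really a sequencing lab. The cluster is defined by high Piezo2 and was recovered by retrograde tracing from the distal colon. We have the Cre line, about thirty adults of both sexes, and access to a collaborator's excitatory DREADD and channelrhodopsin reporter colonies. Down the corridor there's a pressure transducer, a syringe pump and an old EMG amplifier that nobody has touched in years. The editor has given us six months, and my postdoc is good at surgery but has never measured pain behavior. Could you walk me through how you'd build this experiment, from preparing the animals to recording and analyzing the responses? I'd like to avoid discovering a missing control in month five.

I'd inject a Cre-dependent excitatory DREADD virus into the colon wall and measure the visceromotor response to balloon distension. Skip the reporter crosses, since Piezo2-Cre also reaches proprioceptors, airway afferents and non-neuronal cells. In females of the DREADD cross, ordinary CNO doses can kill, and even tiny or intrathecal doses can impair breathing, so use mice without that allele.

1. In month one, secure approval, order virus and arrange training with a visceral pain lab. Calibrate the transducer and test the amplifier. Use a regulated air source with a valve, as the syringe pump is poorly suited to pressure steps.
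2. Allocate six mice to piloting and twelve each to hM3Dq and mCherry-only virus, balanced by sex. This can detect a large effect, but probably not a sex difference. Females may show little sensitization despite good expression, though this is uncertain, so pilot both sexes and breed enough males to stand alone.
3. Inject AAV9-hSyn-DIO-hM3Dq-mCherry, around 10^13 vg/mL, at four distal colon sites, 1 µL each. Wait four to six weeks, confirming pilot expression before injecting the rest by month three.
4. Implant external oblique electrodes a week before recording, and habituate the mice to restraint.
5. Under brief isoflurane, insert a 2 cm balloon, ending 0.5 to 1 cm inside the anus. Allow 30 minutes' recovery, then apply 15, 30, 45 and 60 mmHg for 10 seconds, three times each, four minutes apart. Sample at 2 kHz, filtering at about 30 to 500 Hz.
6. Test every mouse 30 minutes after CNO (1 mg/kg intraperitoneally) and after vehicle, blinded and counterbalanced, at least three days apart. Watch the first females' breathing.
7. Integrate the rectified EMG, subtract the preceding baseline, and fit a mixed model with mouse as a random effect. Your key test is the virus by drug interaction. Test whether it varies by sex and report each sex separately, since pooling could hide a male response.

Include intracolonic capsaicin in the pilot as a positive control, and check colonic compliance, because altered tone can mimic hypersensitivity. Finish with colon histology and confirm your cluster markers in labeled thoracolumbar and lumbosacral ganglia, checking nodose and enteric neurons for stray expression.

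If EMG proves unreliable, abdominal von Frey provides weaker evidence, through referred sensitivity. Colonic illumination in the channelrhodopsin cross is the fallback for poor transduction, though it can also activate epithelial cells. A 470 nm fiber implanted over the thoracolumbar ganglia avoids that.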